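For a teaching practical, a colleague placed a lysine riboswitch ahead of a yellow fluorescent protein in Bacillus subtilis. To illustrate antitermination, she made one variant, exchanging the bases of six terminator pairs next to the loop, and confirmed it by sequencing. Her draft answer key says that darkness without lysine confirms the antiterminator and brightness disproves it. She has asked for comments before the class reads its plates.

The key's second inference is unsafe. An intrinsic terminator can start leaking with as few as four loop-proximal exchanges, while retaining all its pairs, its GC content, and its U-tract. Six could therefore abolish the antiterminator and still produce bright cells.

The essential addition is a version of each strain, wild type included, stripped of the aptamer and the antiterminator's upstream half. Students should subtract cellular background from its fluorescence, then divide by the background-subtracted signal of a matched reporter lacking a terminator. A fraction clearly above the wild-type value exposes a damaged hairpin.

She should also prepare variants that grow by one exchanged pair at a time from each edge of the shared region, each with its stripped version. Little is known about how tolerance varies among terminators, so these will locate her own limit.

The revised key should ask for the fewest exchanges that keep cells dark with and without lysine while preserving normal termination, and whether both directions lead to the same conclusion.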